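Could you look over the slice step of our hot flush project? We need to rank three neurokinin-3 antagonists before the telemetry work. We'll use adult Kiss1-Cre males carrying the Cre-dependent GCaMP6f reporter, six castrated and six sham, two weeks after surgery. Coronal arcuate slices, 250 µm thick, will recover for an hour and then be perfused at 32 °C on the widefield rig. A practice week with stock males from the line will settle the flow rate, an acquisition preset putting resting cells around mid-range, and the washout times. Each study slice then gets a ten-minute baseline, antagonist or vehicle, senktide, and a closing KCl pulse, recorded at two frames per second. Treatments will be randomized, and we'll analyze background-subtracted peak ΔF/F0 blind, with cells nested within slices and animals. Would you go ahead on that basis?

The acquisition preset is the part most likely to distort your ranking. Resting cells at mid-range leave only about a twofold rise before the camera saturates, and GCaMP6f can brighten by more than that under senktide or KCl. Widefield background will dilute the rise, so clipping is not certain, but the margin is thin.

It may be thinner still in the study animals. Your stock males are presumably intact, whereas two weeks without testosterone feedback makes arcuate Kiss1 neurons more active. To the extent that this persists in slices, castrate cells will start brighter and reach the ceiling sooner. Vehicle and partly blocked responses could then be cut off at the same height, making different antagonists look alike and castrates look less responsive. The practice week could pass without revealing this, and neither blinding nor background subtraction would recover the lost peaks.

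Increased Kiss1 transcription worries me less, because a conventional reporter runs from its own promoter once recombined. Lingering antagonist and senktide desensitization matter little with one treatment per slice, and two frames per second is ample for a sustained response. A higher biological F0 can still shrink ΔF/F0 in castrates, but comparing each antagonist with vehicle within its surgical group largely handles that.

I would go ahead after changing how the preset is chosen. Castrate two stock males two weeks before the practice week, run the full senktide and KCl sequence on their slices, and set exposure and gain so that the brightest cell pixels peak at no more than about 70% of the camera's range. Confirm that resting cells from intact males remain clearly above background, then lock those settings for both groups.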